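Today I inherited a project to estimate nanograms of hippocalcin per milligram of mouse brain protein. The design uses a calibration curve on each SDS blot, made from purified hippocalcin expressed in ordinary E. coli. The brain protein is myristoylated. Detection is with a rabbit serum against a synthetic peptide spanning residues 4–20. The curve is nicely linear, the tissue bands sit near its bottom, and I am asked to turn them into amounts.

These numbers come from antibody binding to two different forms, since my bacterial calibrator lacks myristate. A serum against an unmodified N-terminal peptide may scarcely bind the lipidated form, even unfolded and with Gly2 outside the immunogen. Interpolating could badly underestimate brain hippocalcin, however straight the curve.

I will rerun standards and tissue dilutions with a hippocalcin-specific antibody against a distant epitope and calculate amounts from that. Little is known about how many sera behave this way, so I will compare the estimates. A much lower value from our serum would suggest masking.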